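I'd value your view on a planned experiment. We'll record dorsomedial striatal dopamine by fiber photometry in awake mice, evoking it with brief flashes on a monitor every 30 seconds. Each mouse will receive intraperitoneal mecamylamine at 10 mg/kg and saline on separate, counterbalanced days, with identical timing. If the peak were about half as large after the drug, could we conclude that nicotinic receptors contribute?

Most people would ask about bleaching, but your identically timed saline sessions cover that.

I'd look instead at whether the stimulus could outrun an incomplete block, because a heavily driven response can stay normal after losing much of its support. T cells, for example, can respond fully to cells that have lost some of their antigen-display molecules, probably because the test peptide is in excess. Something similar may explain why your dose can spare dopamine evoked by optogenetic stimulation of cortical terminals, which has to be tested by infusion at the recording site.

That concern involves driving the terminals artificially. Your stimulus enters through the eyes, and visually evoked dopamine in this region is strongly reduced by systemic dosing. Go ahead with the injections and compare within mice. A halving would support a nicotinic contribution, with the location of the receptors left open.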